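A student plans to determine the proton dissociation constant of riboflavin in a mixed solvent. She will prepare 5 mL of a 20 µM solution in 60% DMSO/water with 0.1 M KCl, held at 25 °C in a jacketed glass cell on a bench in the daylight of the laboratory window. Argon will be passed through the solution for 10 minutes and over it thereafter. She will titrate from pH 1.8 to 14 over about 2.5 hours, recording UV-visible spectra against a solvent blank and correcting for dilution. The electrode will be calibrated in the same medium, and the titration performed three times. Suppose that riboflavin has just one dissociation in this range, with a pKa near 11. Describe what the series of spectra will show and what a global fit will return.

The important detail is the daylight. Riboflavin absorbs strongly near 445 nm and is very photolabile, and 2.5 hours beside a window is ample to degrade a substantial part of a 20 µM solution. Argon offers no protection, because the excited flavin attacks its own ribityl chain, and excluding oxygen lets bleached, reduced forms accumulate. Photolysis is also faster in alkali, where she needs her best data.

The spectra will therefore change with time as well as pH. The 445 nm band will fade even well below the pKa, while lumichrome and, in base, lumiflavin appear. The deprotonation near pH 11 will be superimposed on this drift, so isosbestic points will blur, and back-titration will not restore the starting spectrum.

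A global fit with one pKa will give systematic residuals and an unreliable value, while a freer model may return spurious extra dissociations. Three similar runs can simply reproduce the error. She should shield the cell from light, measure the most alkaline points quickly to limit hydrolysis, and confirm reversibility.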